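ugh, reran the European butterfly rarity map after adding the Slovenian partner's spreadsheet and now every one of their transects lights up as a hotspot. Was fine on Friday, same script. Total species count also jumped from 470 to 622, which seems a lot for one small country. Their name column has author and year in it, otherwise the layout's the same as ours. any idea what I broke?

It's almost certainly the author and year. Your script reads "Pieris napi (Linnaeus, 1758)" as a different species from "Pieris napi", so their butterflies all appear to occur only on Slovenian transects and score as extremely rare. The extra 152 names are about what a Slovenian transect list would hold.

To confirm, list their names that aren't in Friday's data, using setdiff(unique(partner$species), unique(old$species)) if you're in R. You should see familiar species with authors attached.

Keep their original column and make a clean binomial one before merging. The GBIF name parser, available as name_parse in rgbif, will do it. Taking the first two words also works, provided there are no subgenera in brackets, aggregates or "sp." entries. Trim stray spaces too.

Then repeat the comparison. Any leftovers are probably synonyms, subspecies or spelling variants, such as Maculinea versus Phengaris, and can go in a small lookup table. Check that you both treat awkward groups like Leptidea sinapis and juvernica the same way.

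Rerun from the merge so all range sizes are recalculated. The total should return to 470 or a few above. Slovenia may still look fairly warm, since it really is rich in butterflies, but the uniform hotspots should go. Have the script stop on any name missing from your master checklist, and the next partner's file won't catch you out.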